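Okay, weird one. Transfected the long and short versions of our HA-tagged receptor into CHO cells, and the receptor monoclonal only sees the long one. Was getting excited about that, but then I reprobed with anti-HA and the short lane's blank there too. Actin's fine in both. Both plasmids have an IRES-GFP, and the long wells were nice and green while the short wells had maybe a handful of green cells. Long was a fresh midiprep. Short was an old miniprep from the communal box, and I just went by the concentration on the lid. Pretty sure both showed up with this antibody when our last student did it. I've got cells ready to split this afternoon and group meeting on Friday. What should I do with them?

Split them for a repeat transfection, with fresh short plasmid if you can. Hardly any GFP and no HA means the short construct barely got in or expressed, so the blot says nothing yet about antibody specificity. The old miniprep is probably more dilute than labeled, degraded or dirty, or possibly the wrong plasmid.

1. Today, seed six-well plates to reach 70 to 80% confluence tomorrow, and keep a flask going for a second attempt.
2. Measure both preps, ideally by Qubit, and run about 200 ng of each uncut and with a diagnostic digest. A faint band means too little DNA, a smear means degradation, and an unexpected pattern suggests the wrong plasmid.
3. Retransform the short plasmid today regardless, or streak the last student's glycerol stock. Allow two days to get a transfection-grade prep, and send it for sequencing.
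4. If the old DNA looks right, column-clean it and transfect tomorrow at equal measured amounts, usually 2 to 2.5 µg per well, alongside long and mock wells. Otherwise, wait for the new prep.
5. Check for comparable GFP at 24 hours, harvest at 24 to 48, and probe duplicate blots with anti-HA and the monoclonal.

Only a clear short HA band with no monoclonal signal would suggest isoform specificity. If Friday comes first, show the GFP and DNA checks and say the repeat is underway.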